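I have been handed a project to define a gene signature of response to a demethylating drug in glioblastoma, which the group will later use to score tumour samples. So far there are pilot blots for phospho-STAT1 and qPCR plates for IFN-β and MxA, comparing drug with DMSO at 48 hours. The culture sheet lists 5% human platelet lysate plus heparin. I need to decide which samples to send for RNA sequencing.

The signature will consist of whatever differs from DMSO, so I need to know what state those control cells are in. The lysate worries me. It can activate IRF3 and the STATs in glioblastoma cells and raise IFN-β and MxA without any drug. Since fold change is 1 + S/B, where S is added signal and B is baseline, interferon genes with a high B could miss my cutoff. Priming might inflate others. More DMSO replicates would reveal neither problem, and dropping to 2.5% lysate would not remove the signalling.

I will therefore hold the sequencing and move the cells to fetal bovine serum (FBS).

1. I will thaw a vial in its present medium and divide it at the first passage between lysate and 10% FBS without heparin.
2. I will allow two or three passages, remembering that this interval is a guess.
3. I will seed both at the same density, add an FBS-plus-heparin condition, and harvest drug-free cells at 48 hours from three independent cultures.
4. I will blot phospho-STAT1, total STAT1 and a loading control, and express IFN-β and MxA as 2^(−ΔΔCt) relative to FBS with DMSO. Normalising within each medium would erase the difference I am looking for.
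5. I will check that the FBS baseline remains low over successive passages, that interferon raises phospho-STAT1 and MxA, and that transfected poly(I:C) raises IFN-β. A stubbornly high baseline means longer adaptation or stock never exposed to lysate.
6. I will bank the adapted cells and prepare the sequencing samples in a single FBS lot, with matched DMSO.

I cannot assume our line is affected, because the evidence is sparse and does not separate lysate from heparin. Equally low baselines and similar responses would let me stay with lysate. If the cells cannot do without it, I will use early passages, before growth slows, and confirm the key genes in a lysate-free medium.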